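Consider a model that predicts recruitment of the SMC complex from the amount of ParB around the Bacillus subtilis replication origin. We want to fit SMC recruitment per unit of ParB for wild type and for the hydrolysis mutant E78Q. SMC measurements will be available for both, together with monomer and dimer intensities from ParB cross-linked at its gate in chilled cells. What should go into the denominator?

Dividing by the dimer fraction would make wild-type ParB look enormously efficient, because its denominator is nearly zero despite strong localization.

To see why, let L be the fraction of ParB on DNA. Let a and b be the probabilities that bound and free ParB, respectively, are closed when treated, and let e be the cross-linking efficiency. Ignoring background, the dimer fraction is

D = e[aL + b(1 − L)].

D is proportional to L across strains only if b is negligible and ea is constant. In chilled cells, hydrolysis keeps closed clamps rare, so wild-type a is small. E78Q accumulates closed clamps even without strong parS sites, while being less enriched at parS. No common factor converts D into loading.

The denominator must therefore come from position. Measure untagged ParB by ChIP-qPCR at parS, flanking DNA and a distant locus, and cross-check with foci. Because E78Q spreads further, compare ChIP-seq widths. If they differ, try S = Σ(signal − background) over each whole enriched region, as a relative measure.

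Fit recruitment per unit of local ChIP enrichment, and leave D out.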